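A weak signal between a regulatory protein and ribosomes might persuade you that they seldom meet. But if you used a long, strong dose of a ribosome-stalling drug to preserve their contact, the drug may have reduced it, probably by provoking the cell to stop initiating translation.

Likewise, poor insulin release from newly cut pancreatic slices might suggest a poor donor. Rest the slices for a day and they do better, probably because the stress of cutting has passed. Each measurement includes the cells' reply to the experimenter.

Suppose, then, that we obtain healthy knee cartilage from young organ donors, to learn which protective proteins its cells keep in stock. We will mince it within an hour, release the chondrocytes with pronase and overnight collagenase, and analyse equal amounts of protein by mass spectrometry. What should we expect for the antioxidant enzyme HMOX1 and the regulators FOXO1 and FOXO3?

Once more, something drastic happens to responsive cells just before we ask about their normal life. For the drug or the knife, read digestion. The analogy can't give each protein's direction, but these are known for osteoarthritic knees, and healthy cartilage probably behaves similarly. HMOX1 climbs on the order of a hundredfold, while both FOXO proteins fall. We would badly misjudge the cells' natural defences.

Rest won't help as it does the slices, because the cells would be adapting to a dish. Nor will a fast digest with a ribosome-stalling drug, since short-lived proteins go on being destroyed. When you don't need living chondrocytes, fix the cartilage before you digest it. Use 0.1% paraformaldehyde for 2 hours at 4°C, wash in PBS, and proceed with the enzymes. That is mild enough to release the cells and quantify about 7,000 proteins, at levels that should better approximate those in the knee.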